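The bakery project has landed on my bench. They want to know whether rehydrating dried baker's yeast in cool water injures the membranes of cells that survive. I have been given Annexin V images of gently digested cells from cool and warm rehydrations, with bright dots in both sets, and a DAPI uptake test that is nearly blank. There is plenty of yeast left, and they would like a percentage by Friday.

I can't count every dot, because unstressed yeast expose phosphatidylserine at bud scars. Evidence for that is limited, so I'll check my warm controls. I'll restain, adding Calcofluor white, and discard Annexin V patches on chitin rings (scars) while keeping those on chitin spots (wounds). Then I'll compare the percentages of cells with a patch outside scars.

The blank DAPI test doesn't reassure me, since calcium-dependent repair seems to close most wounds before dye enters. I'll repeat both rehydrations in DAPI, with and without 20 mM EGTA, on undigested cells.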